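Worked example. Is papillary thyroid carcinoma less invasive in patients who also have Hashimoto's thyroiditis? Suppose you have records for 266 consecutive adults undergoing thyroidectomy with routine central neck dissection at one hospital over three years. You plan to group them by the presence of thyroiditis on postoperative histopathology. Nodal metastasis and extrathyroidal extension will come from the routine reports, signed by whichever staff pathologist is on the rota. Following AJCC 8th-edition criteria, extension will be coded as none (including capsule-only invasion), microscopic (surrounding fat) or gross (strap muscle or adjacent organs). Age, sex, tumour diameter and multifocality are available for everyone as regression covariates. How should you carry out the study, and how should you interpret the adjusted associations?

Let's follow a tumour into our table. First it must be found. Patients with Hashimoto's get more ultrasound, so their cancers may be caught earlier. Adjusting for diameter absorbs much of that, though the remainder could explain a modest association.

Next, tissue reaches the laboratory. Routine central dissection samples everyone, but lateral nodes usually stay behind, so we count central metastasis. Thyroiditis enlarges benign nodes and raises the harvest. That would dilute a positive-node ratio, but should only modestly increase detection of any metastasis.

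Then someone reads the slides. Pathologists disagree about microscopic extension, but to manufacture a difference, stricter readers would need to receive disproportionately many cases from one group. A rota makes that unlikely, so we expect mild blurring at most.

We can proceed as planned, defining thyroiditis as diffuse disease away from the tumour and confirming gross extension against operative notes. We fit logistic models for any central metastasis and any extension, adjusting for age, sex, diameter and multifocality, and describe gross extension separately. Odds ratios convincingly below one would mean less invasion among otherwise comparable surgical patients with thyroiditis, without establishing that thyroiditis restrains the cancer.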